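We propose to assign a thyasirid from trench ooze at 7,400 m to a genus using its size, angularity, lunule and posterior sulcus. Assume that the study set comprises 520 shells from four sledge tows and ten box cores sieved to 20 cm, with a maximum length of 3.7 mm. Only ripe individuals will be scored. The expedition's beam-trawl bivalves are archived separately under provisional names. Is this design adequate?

An assignment made straight from this set could put the species in the wrong genus. All three shape characters can be weaker in small shells, and cores and sledges can miss the large ones however many specimens they supply. Restricting the scoring to ripe animals gives no assurance, as maturity need not end growth.

The design is therefore amended to include any archived hauls that dug deeply and retained abundant sediment. Evidence that these do better is sparse, but the check is cheap. We will tabulate the greatest lengths by gear, searching related provisional species as well, and try to link larger shells to ours through prodissoconchs or DNA. Characters will be scored separately for small and large shells along a series measured to 0.1 mm. Gear, sieved depth, ripe size and observed maximum will each be reported.

If larger members of the species are confirmed, we will reassess the genus with them included. If no haul qualifies, we will publish as scheduled, stating that the placement rests on shells up to 3.7 mm and that full-grown size and form are unconfirmed.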